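Can a cleanup give repeatable results and still misrepresent a sample? When fat is extracted from tissue lipids into hexane, some ceramides go with it, while phospholipids remain in the methanol layer below. Slightly wetter methanol loses considerably more ceramide. Each component has its own recovery, set by the solvent, and repetition simply reproduces the imbalance.

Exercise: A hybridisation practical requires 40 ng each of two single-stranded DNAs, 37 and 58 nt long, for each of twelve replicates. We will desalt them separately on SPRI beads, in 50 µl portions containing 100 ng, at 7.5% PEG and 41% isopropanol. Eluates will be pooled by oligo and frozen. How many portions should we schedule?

Solution: The budget passes two different molecules through one solvent-dependent step, so a shared allowance for losses may leave one in short supply. The 58-mer, like the phospholipids, mostly stays in the kept fraction. The 37-mer, like ceramide, escapes into the discarded liquid. Their recoveries are about 80% and 11%.

We need 480 ng of each. Six portions just supply the longer oligo, but six of the shorter give only about 66 ng, too little for two replicates. It would take about 44 portions.

Instead, raise the isopropanol to the 51% that a 37-mer requires for roughly 80% recovery. Mix each portion with 163 µl of beads (20% PEG, 2.5 M NaCl) and 222 µl of isopropanol. Pipette accurately, since slipping to 48% nearly halves the yield. Schedule seven portions per oligo, including a spare, and confirm the first one's recovery by fluorometry before processing the rest.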